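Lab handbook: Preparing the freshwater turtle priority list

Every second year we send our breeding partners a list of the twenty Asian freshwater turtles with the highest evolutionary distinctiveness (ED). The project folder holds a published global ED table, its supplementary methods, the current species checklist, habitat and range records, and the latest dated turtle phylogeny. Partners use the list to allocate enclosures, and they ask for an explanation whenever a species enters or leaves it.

Global ED tables are made by calculating scores for species on a phylogeny and imputing scores for the remainder. Both end up in one column, so simple sorting can award an enclosure on the strength of a gap-filling rule. In turtles, older tree-derived values can remain serviceable while many imputed ones look inflated.

1. Record each score's source and any imputation method. Expect genus or family means to be around 40% high, and shared ED to be a third to a half low. The hybrid behind the 2018 tetrapod lists can average out, yet appears to overrate many turtles.

2. Count imputed species above, near and well below twentieth place. If none could plausibly qualify, even allowing for underestimation, the published order will do.

3. Sample complete dated trees of all turtles in PASTIS and MrBayes with a pure-birth prior. Fix the molecular topology and restrict each missing species to its genus or family. Estimating positions puts all the scores on one footing. Note the checklist version, since oversplitting lowers ED.

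4. Compute ED = Σ(L/n) on every tree, where L is the length of each branch between root and tip and n is its number of descendant species. This divides shared history equally.

5. Rank the medians before selecting Asian freshwater species, because relatives elsewhere still share branches. Report how often each makes the twenty, to show which places are secure.

6. Graph published values (y) against ours (x), coloured by source, and take median log(old/new) by source and clade, since some clades may be underrated. The turtle evidence is thin and labs' findings differ, so always run this check. If tree-derived values leave the 1:1 line, review dating and sampling.

7. When recalculation is impossible, rank tree-derived values and review the others individually. Divergence from the closest living relative earlier than the cutoff ED justifies entry, because ED is at least the terminal branch length. Mark cases without independent evidence as unresolved.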